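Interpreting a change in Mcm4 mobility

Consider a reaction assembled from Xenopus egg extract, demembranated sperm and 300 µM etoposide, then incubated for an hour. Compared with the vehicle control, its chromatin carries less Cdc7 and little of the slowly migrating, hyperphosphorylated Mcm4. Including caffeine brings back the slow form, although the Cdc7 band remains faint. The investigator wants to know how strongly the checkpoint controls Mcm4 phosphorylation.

This design overstates the checkpoint's contribution. Etoposide present from the outset traps topoisomerase II on decondensing sperm chromatin. The nuclei remain small and bind less Cdc7, probably because recruitment requires assembly and import. Cdc7 ordinarily outpaces the protein phosphatase 1 recruited by the checkpoint, so the lost shift probably reflects both kinase shortage and dephosphorylation. Caffeine rescue shows that the checkpoint is necessary, without establishing that it is sufficient.

1. Incubate sperm in extract at 23 °C, confirm nuclear formation microscopically, and add etoposide at about 30 minutes, just before replication begins.
2. Include additions at 0 and 15 minutes, and run every condition with and without 5 mM caffeine.
3. Measure nuclei and blot chromatin at 40, 60 and 90 minutes after sperm addition.
4. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal.

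Expect late addition to leave the shift essentially normal, and verify independently that it activates the checkpoint. The timing evidence is qualitative and laboratories disagree, so let this comparison decide for your extract.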